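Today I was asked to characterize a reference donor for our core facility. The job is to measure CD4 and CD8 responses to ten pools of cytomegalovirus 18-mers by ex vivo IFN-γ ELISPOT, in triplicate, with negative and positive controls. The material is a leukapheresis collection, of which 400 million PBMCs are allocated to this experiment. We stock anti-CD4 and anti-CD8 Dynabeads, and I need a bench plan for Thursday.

The standard design splits the sample, depletes one subset from each half, and discards the beads, which uses twice the cells strictly needed. That matters when a small blood draw limits the number of wells. In that case I would do one anti-CD8 separation and plate both fractions, since CD8 cells respond about equally well on their beads.

Here, ten pools and two controls in triplicate make 36 wells per subset. At 500,000 starting cells per well, I need 36 million cells altogether, and I have 400 million. Saving cells gains me nothing, so I will do the two ordinary depletions.

1. I will take two aliquots of 20 million PBMCs and suspend each at 6 million/ml in PBS with 2% serum.
2. I will add washed anti-CD4 beads to one and anti-CD8 beads to the other, at five to ten per expected target cell, and rock for 20 minutes at 4°C.
3. I will collect the unbound cells on the magnet, clear them a second time, and discard the beads.
4. I will check by flow cytometry that each depletion exceeds 95%.
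5. I will resuspend each preparation in 4 ml of culture medium and put 100 µl in each coated, blocked well.
6. The CD4-depleted cells report CD8 responses and get 3.3 µg/ml per peptide. The CD8-depleted cells report CD4 responses and get 0.33 µg/ml. Both get matched DMSO and mitogen controls.
7. After 24 hours I will develop the plate, subtract background, and report spots per 500,000 starting PBMCs.

The doses differ because CD8 responses to 18-mers can disappear at the low dose, while CD4 counts may drop at the high one. Support for that drop is slight, so I will use some spare cells to titrate both preparations.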